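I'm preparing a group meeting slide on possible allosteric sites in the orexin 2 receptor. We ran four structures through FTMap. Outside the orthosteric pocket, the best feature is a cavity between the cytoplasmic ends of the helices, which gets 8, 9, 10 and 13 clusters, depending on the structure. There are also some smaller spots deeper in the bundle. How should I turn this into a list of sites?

A quick reading would report no druggable allosteric site because nothing reaches 16 clusters, and could throw away a useful pocket. That standard belongs to soluble proteins. Applied to interior GPCR sites, it can cost you over a third of the real ones, including some with potent ligands.

Build your slide around placings instead.

1. Submit each seven-helix domain, with missing side chains restored, to both FTMap and FTSite.
2. List every pocket that places first, second or third in either program for any of the four structures.
3. Pool the deeper spots if they occupy one cavity and their centers are roughly 5 Å apart or less. List that pocket too if its total makes the top three, though support for pooling is anecdotal.
4. Superimpose bound ligands and lipids to mark the sites they explain.

Use counts to order the list, but don't invent a lower threshold. Check that the procedure recovers known modulator sites in related receptors, and label your entries as candidates, since the false-positive rate is unknown.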